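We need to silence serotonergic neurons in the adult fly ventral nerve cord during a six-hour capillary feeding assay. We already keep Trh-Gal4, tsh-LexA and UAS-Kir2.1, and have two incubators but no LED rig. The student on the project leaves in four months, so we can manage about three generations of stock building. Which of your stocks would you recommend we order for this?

I don't supply stocks, but I'd get LexAop-FLP, UAS-FRT-stop-FRT-Kir2.1 and tub-Gal80ts, trying Bloomington first. Together they restrict silencing to the Trh and tsh overlap in adults.

Check insertion chromosomes before ordering, then build one parent with both drivers and another with the three new transgenes, ideally starting from an existing combination. Leave out your ordinary UAS-Kir2.1, which would silence Trh neurons throughout the brain too.

Raise flies at 18°C, induce adults at 30°C for two to three days, and assay at 25°C alongside identically treated parental controls and evaporation blanks. Choose tagged Kir2.1 and stain several brains and cords, since this overlap can include a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells may respond to sugar, so attribute any feeding change to all labelled groups until tested separately.

If the build exceeds three generations, use LexAop-FLP with UAS-FRT-stop-FRT-shibire(ts). This drops Gal80ts, but means assaying at about 31°C, which affects feeding and evaporation.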